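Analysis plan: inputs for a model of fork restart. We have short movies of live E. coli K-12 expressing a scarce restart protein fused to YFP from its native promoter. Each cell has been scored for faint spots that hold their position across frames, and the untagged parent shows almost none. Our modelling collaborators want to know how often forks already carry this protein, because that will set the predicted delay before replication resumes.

Faint, stationary spots can arise from bound protein or free fluorophore. YFP alone can produce them at fork-like positions in roughly 30% of cells, even with untagged cells below 1%. Reports differ between laboratories, so we will measure this ourselves, expressing unfused YFP from the same promoter.

With spot-positive fractions f (fusion) and b (YFP alone), (f − b)/(1 − b) approximates the fraction of cells with detectable specific spots, assuming independence. We will require a reproducible excess that disappears in non-replicating cells. Otherwise, the modellers receive only a detection limit, calibrated with replisome subunits of known copy number.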